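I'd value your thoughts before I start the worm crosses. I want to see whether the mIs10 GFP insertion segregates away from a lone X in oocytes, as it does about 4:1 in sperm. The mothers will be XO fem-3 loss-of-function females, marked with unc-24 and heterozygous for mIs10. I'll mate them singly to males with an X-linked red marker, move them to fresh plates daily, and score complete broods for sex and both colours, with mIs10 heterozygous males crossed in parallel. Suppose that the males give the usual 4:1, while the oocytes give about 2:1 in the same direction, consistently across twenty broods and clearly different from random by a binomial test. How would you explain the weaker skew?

The insertion makes one homologue longer than its partner, and the skew means that the longer one tends to go to the opposite pole from the unpaired X. Your paternal red marker lets you work out whether each surviving offspring received a maternal X, while green tells you whether it received mIs10. So you are measuring the same association in both kinds of gamete.

The divisions themselves are quite different, though. Spermatocytes divide symmetrically on a spindle with centrosomes, with the lone X lagging between the poles. Oocytes use a small spindle without centrosomes and discard half the chromosomes into a polar body. There is no reason for the coupling to be equally strong in both.

Could the fem-3 background be weakening it instead? Going from 80% to 67% is roughly what you would get by randomising the association in almost half of meioses, which is a substantial effect. FEM-3 acts in sex determination, by promoting TRA-1 degradation, and losing it sends germ cells into functional oogenesis. It has no established role in segregating chromosomes, so I see little reason to favour that explanation.

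I would read your result as the same bias operating in XO oocytes, but less strongly, most plausibly because of their different spindle mechanics, although the counts won't identify the mechanism. Compare the oocyte and sperm proportions directly, with brood as the replicate, to put an interval on the difference. I'd go ahead with the crosses.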